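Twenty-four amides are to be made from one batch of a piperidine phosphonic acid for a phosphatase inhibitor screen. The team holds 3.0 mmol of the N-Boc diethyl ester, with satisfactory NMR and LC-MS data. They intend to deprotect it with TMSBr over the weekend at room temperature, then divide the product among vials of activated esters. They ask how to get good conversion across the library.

**Question 1. What could limit every coupling before it begins?**

Ethyl bromide from ester cleavage can ethylate the deprotected piperidine, giving a tertiary amine that cannot form the amides. Omitting base does not reliably prevent this, because the anhydrous reaction may leave some nitrogen unprotonated.

**Question 2. What should the team change?**

They should include both 3-mercaptopropyl silica and triethylamine to consume the ethyl bromide. The full batch needs 9–12 mmol each of thiol and base in dry acetonitrile under nitrogen, followed by 24 mmol of TMSBr dropwise at 0 °C. They stir at room temperature only until LC-MS shows completion, then filter, evaporate and hydrolyze in aqueous methanol. They add aqueous methanol washings from the silica and desalt.

**Question 3. What must be checked before dividing the batch?**

They should seek a component 28 mass units heavier with N-ethyl methylene protons near 3.2 ppm, once interfering triethylammonium is gone. Experience with these conditions is narrow, so a small portion should pass this check before the rest is committed.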